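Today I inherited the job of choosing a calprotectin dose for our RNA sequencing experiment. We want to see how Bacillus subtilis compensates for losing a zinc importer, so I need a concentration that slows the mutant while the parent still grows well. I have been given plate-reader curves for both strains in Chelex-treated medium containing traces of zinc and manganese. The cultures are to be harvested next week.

First I'll repeat the titration with 25 µM manganese and no added zinc. Calprotectin takes both metals, so the existing curves may reflect shared manganese starvation, which could hide the mutant's defect and dominate our transcripts. At 400 µg/mL, the protein binds about 400/24 ≈ 17 µM manganese, leaving a surplus. I'll normalize each strain to its untreated control, choose a dose that separates them, and harvest in that same medium. Other labs report mixed outcomes, so I'll check manganese tolerance and that zinc closes the gap before committing samples.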